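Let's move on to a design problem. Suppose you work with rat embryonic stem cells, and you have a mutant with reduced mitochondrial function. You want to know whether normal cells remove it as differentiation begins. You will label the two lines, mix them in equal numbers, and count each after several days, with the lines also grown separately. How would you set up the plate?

Many of you will want to fill the wells to make the contest fiercer. Yet in differentiating mouse embryonic stem cells, crowding weakens the elimination of Bmpr1a−/− cells by wild-type cells. A real loser can look safe. That isn't established for rat cells or your mutant, and even the mouse results vary between labs, so you must test it yourselves.

Begin with 40,000 cells of each line per well of a 12-well plate. Also try totals of 40,000, 160,000 and 320,000, all in triplicate, with monocultures at every total and identical feeding. Divide final mutant number by seeded mutant number. Then divide that expansion in the mixture by the expansion alone. Below one indicates elimination.

Is sparse seeding sure to work? No. It works for that mouse pair, where even the optimum is unsettled, and for yours it is simply the first thing to try. If your ratios all sit near one, check differentiation, medium and a known loser. Otherwise, choose a density with clear elimination and healthy monocultures.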